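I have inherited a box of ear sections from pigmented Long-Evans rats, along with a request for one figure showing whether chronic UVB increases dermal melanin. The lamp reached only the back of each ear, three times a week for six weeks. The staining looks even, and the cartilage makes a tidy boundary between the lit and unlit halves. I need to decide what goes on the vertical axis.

Most people would plot the lit half over the unlit half. However, in C57BL/6J mice the unlit dermis can drop below normal while the total holds roughly steady, so that ratio exaggerates the gain. The evidence is from one laboratory, and rats may differ. To find out, I need matched sham rats stained alongside these. I will plot dermal melanin area per millimeter of ear for each face and their sum, each divided by its sham value, with confidence intervals. Only a higher sum supports net gain. Without shams, my figure shows only asymmetry.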